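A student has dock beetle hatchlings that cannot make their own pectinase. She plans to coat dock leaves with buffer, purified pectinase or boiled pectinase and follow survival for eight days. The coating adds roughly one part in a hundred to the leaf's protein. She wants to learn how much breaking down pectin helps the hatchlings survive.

**Where should she expect the boiled group to fall?**

She should expect intermediate survival. Leaf protein is largely walled off from these hatchlings, whereas the coating is freely edible.

**How can she separate nourishment from catalysis?**

She should add a group given the same mass of albumin. Albumin against buffer estimates the protein benefit, and active against boiled enzyme estimates catalysis.

**How does this change her numbers?**

Planning for half the buffer-to-enzyme gap takes roughly four times as many hatchlings per group. That midpoint has limited support, so she should check it with a pilot.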